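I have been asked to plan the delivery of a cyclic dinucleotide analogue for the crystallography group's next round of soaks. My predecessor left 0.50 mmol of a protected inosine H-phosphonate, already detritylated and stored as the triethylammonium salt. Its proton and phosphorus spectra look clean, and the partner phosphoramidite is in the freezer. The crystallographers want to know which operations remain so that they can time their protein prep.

A hasty plan would start with activator and amidite in acetonitrile, and could lose the batch at the first step. This salt may barely dissolve there, which neither extra pyridinium trifluoroacetate nor ethylthiotetrazole would cure. I will schedule the dichloroacetic acid and pyridine treatment even though the trityl is gone, provided the protecting groups tolerate acid.

I will dissolve the salt in 6 mL of dichloromethane, add 90 µL of water and 6 mL of 6% dichloroacetic acid in dichloromethane, and stir for 10 minutes. Next come 0.73 mL of pyridine, evaporation and three co-evaporations with dry acetonitrile. I must not wash the residue, because its pyridinium dichloroacetate is probably my activator.

Only once it dissolves in 1.25 mL of dry acetonitrile will I add 0.65 mmol of amidite in acetonitrile, making 5 mL in all. After 10 minutes without added activator, I will oxidize with 1.5 mmol of tert-butyl hydroperoxide for 30 minutes. Quenching, detritylation, cyclization, deprotection and purification follow. The supporting evidence is narrow, so I will promise a date after a small pilot.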